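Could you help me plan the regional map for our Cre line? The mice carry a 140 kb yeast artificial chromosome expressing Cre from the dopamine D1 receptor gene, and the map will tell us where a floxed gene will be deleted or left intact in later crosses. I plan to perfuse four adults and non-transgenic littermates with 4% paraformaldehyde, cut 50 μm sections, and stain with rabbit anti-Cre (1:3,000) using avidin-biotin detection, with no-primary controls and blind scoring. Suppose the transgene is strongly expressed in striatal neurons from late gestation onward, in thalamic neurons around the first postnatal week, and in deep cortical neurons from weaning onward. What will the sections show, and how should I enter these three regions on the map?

The antibody reports Cre protein present on the day of perfusion, whereas your map needs to show whether a cell has ever had enough Cre to recombine its DNA. Excision is permanent, so the two diverge wherever expression is transient.

That matters in the thalamus. Several days of strong expression is normally ample to recombine a floxed allele, and those neurons persist into adulthood, long after the protein has gone. An adult thalamus with extensive deletion would therefore look just like one that never expressed Cre. Your littermate and no-primary controls reveal background staining, but cannot separate those two histories.

Timing also matters in the cortex. Adult staining will place it alongside the striatum, although its gene will have remained intact through early development, and existing target protein may linger after excision.

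Expect stained nuclei in the striatum and deep cortex, with the thalamus at or near background. Enter the striatum as deleted in Cre-expressing neurons from late gestation, and the deep cortex as deleted in expressing neurons from around weaning. Enter the thalamus as expected to be permanently deleted from the first postnatal week, despite being Cre-negative in adults. Scoring it as intact could lead you to attribute a thalamic phenotype to the striatum.

Build the deletion map from a cross to a Rosa26 lox-stop-lox reporter, examining birth, about day 7, weaning and adulthood. The adult thalamus should be reporter-positive but Cre-negative. Because floxed loci differ in efficiency, confirm excision of your actual target in dissected tissue from each region.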